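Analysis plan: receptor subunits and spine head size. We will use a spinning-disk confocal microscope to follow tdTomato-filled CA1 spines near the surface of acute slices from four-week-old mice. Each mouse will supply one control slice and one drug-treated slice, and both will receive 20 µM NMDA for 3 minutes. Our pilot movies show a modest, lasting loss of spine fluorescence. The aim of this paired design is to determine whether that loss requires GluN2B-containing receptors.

The customary first choice would be Ro 25-6981, but a negative result with it would not answer our question. It reduces current allosterically, whereas shrinkage depends on agonist binding and the GluN2B tail and needs no ion flow. Spines can shrink fully with half the current gone.

Treated slices will therefore receive 2 µM conantokin-G, a competitor at the GluN2B glutamate site, from 40 minutes before recording until imaging ends. Paired slices will receive vehicle.

We will divide each spine's background-subtracted, brightness-corrected integrated fluorescence by its mean over a 30-minute baseline, excluding experiments with fitted baseline drift above 7%. The primary outcome will be the within-mouse difference 50–60 minutes after NMDA. We will begin with nine mice, adjusting for pilot variance.

If GluN2B is required, most shrinkage should disappear. Should it persist, we will verify that the peptide inhibits isolated NMDA receptor field potentials by roughly two-thirds before interpreting it. Protection will not identify the receptor assembly, because the peptide also inhibits mixed GluN2A/GluN2B receptors and its selectivity is incompletely characterized.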